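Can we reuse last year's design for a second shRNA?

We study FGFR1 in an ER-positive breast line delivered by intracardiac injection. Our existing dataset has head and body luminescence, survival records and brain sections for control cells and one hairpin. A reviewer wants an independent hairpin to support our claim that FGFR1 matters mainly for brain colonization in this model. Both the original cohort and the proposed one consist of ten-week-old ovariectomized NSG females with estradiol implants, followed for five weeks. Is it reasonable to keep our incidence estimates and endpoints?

Yes, it is. Earlier estimates become unreliable when the host changes, particularly when you move to mice more than a year old. In those animals, ER-positive cells can produce substantial systemic and brain disease without estradiol, whether or not the ovaries are present. A dependency that seemed confined to the brain may then appear in the body too. Both of your cohorts are ten weeks old and supplemented alike, so this is a straightforward replication.

1. Confirm that the new hairpin lowers FGFR1 protein. Check that control and knockdown cells give comparable light per cell, so that reporter differences do not masquerade as differences in burden.

2. Estimate the standard deviation of log head signal from your existing data. For 80% power at a two-sided 5% level, start with about 16 × (SD/d)² mice per group, where d is the smallest log difference you care about. Refine this with a t-based calculation if the groups are small.

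3. Divide that number by the fraction of injected mice that were evaluable last time, and round up. You need no extra allowance for deaths from old age.

4. Randomize mice between the new hairpin and a concurrent control. Keep the cell dose and implants unchanged, and verify delivery on the day of injection.

5. Measure head and body separately each week, checking for a rise above tumor-free background. Retain the five-week duration and your approved humane endpoints.

6. Have a blinded colleague count parenchymal lesions in evenly spaced brain sections, and inspect the other organs ex vivo.

7. Compare the knockdown effect between head and body directly, accounting for both measurements coming from the same mouse. Significance at only one site does not show that the effects differ.

If the hairpins agree, report a preferential requirement for FGFR1 in the brain in young, estradiol-supplemented mice.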